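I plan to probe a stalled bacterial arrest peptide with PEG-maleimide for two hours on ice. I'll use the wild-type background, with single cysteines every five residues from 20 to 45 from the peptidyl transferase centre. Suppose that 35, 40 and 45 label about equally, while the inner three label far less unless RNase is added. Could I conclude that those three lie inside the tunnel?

You are reading a weak signal as concealment, so it matters whether anything else could weaken it. Scores mislead when the things compared differ in a second trait that feeds into them. In this assay, different constructs level off at different values outside the ribosome, and an extended mutant with a low plateau can look more buried than a compact chain.

That error requires judging one construct by another's scale. Your positions all belong to one background, and the three level outer values establish its own plateau. The drop is measured from there, and its relief by RNase ties the protection to the ribosome complex.

So yes, read the lower labelling as burial. Run the scan as planned and, given that result, report a protection boundary between 30 and 35 residues.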